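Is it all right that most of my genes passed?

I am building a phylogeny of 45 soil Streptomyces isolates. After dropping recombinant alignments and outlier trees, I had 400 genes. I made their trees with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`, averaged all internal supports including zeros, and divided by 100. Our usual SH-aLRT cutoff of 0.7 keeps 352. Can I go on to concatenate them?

Yes, go ahead. A high pass rate is a warning sign when someone takes a cutoff meant for IQ-TREE and applies it to FastTree gene trees. FastTree's SH-like supports are considerably higher, so that switch can let almost every locus through.

Your command shows that the scores are IQ-TREE SH-aLRT values, which is what your cutoff was meant for. You also counted zeros and scaled correctly. There is nothing to recalibrate, and the ordinary reading holds: most of your genes give well-supported trees by this criterion. Pass rates depend on the data, so do not raise the threshold just to reject more.

Concatenate the 352 genes and run IQ-TREE with model selection and several independent searches. Compare the result with the tree from all 400, bearing in mind that the sets overlap so heavily that agreement would be unsurprising. Passing the filter also does not prove that the species tree is correct. In your methods, give the program, the selected models, the 0.7 cutoff and the 88% retained.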